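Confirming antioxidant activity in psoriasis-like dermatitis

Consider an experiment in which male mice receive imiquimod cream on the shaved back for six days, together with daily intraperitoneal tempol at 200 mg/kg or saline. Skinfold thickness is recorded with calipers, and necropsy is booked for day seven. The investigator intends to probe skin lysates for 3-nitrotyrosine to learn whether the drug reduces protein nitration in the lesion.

This schedule needs one more dose. On day seven, measure thickness, inject tempol or saline, and euthanize each mouse 30 minutes after its own injection. Freeze the skin at once, then compare whole-lane signals normalized to GAPDH.

Without that dose, the groups may look identical. Nitrated protein keeps no lasting record of tempol's protection: it falls within half an hour and rebounds within a day, although the lesion may still benefit. A negative day-after blot therefore cannot establish drug failure. The time course is poorly mapped, and locating the greatest suppression requires additional collection times.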